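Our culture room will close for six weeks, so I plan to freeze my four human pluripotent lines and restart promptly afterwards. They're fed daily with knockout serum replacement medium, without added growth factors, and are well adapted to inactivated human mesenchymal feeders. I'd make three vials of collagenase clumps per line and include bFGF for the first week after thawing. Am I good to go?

You're pairing a standard recipe with a nonstandard culture. Recipes carry assumptions about what cells need, and those needs change with their surroundings. Yours assumes that clumps and bFGF aid recovery, but here both can cost colonies, prolonging your shutdown.

On these feeders, freezing Accutase single cells brings back more colonies than collagenase clumps, even without ROCK inhibitor, possibly because you plate so many more units. Added bFGF actually holds their recovery back.

The evidence is modest, so try both harvests before the room closes. For single cells, allow about nine minutes in 1 ml of Accutase per well at 37°C, then dilute, strain, spin and freeze one well per vial in your DMSO medium. Thaw onto fresh mesenchymal feeders, leaving bFGF out entirely. Compare colonies around day 12, and check karyotype and markers before relying on the better method.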